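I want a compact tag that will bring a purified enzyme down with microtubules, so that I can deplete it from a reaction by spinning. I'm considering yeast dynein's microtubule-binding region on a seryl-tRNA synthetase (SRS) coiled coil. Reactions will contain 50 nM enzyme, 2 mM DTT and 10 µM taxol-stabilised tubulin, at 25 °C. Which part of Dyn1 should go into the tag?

Best answer: You are borrowing a module whose natural job includes letting go. When attachment and release are controlled through a pair of helices, fastening those helices to a new base biases the module towards one or the other. A few residues at the seam can decide which you get.

With SRS as the base, Dyn1 3019–3309 has the 85:82 stalk register, but 3015–3309 behaves as the weak 89:82. Given the latter's Kd of roughly 8 µM, nearly half your enzyme could remain in solution and keep reacting. The 3019–3309 version becomes fully strong when cross-linked through K3077C/A3250C, but that disulfide needs non-reducing conditions, which your DTT rules out.

Use just Dyn1 3097–3220, and let SRS supply the whole coiled coil. The insert should encode 23 residues of its outgoing helix, the domain, and 29 residues of its return helix, with no flexible spacers at either seam. This graft binds about ninefold more tightly, which predicts around 90% removal per spin if all of it is active. Try the enzyme at the N terminus, where GFP is tolerated. Since yours is a different passenger, titrate microtubules against the finished protein in reaction buffer, and check both the binding plateau and that the Kd remains near 1 µM.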